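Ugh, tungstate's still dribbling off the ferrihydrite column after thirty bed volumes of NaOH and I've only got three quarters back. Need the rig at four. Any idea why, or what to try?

Most likely it's slow release from inside the ferrihydrite aggregates, especially if you loaded heavily or at low pH, where polytungstates can form. Soaking should help more than extra flow.

1. Check the outlet pH now. If it's below about 12, the bed is still consuming base or your NaOH is too weak. Switch to fresh 0.1 M, or 0.5 M if you're already there and the rig tolerates it.

2. Stop the pump for 30 minutes, then collect two bed volumes. A jump in tungsten means slow release or poorly swept parts of the bed, so repeat while time allows. Look for cracks or wall gaps too.

3. If there's no jump, the rest is either strongly held or was never bound. Check the loading effluent and rinse before chasing it.

By half past three, rinse the lines and take the column off, capped and full of NaOH. Soak it overnight, or shake the solid in fresh base, and count that fraction separately. Long caustic exposure ages ferrihydrite, so don't assume it will behave the same afterwards. If you only need the mass balance, dissolve the solid in acid ammonium oxalate and measure the remaining tungsten.

Keep the eluates alkaline until analysis, because acidifying can precipitate tungstic acid and make recovery look low.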